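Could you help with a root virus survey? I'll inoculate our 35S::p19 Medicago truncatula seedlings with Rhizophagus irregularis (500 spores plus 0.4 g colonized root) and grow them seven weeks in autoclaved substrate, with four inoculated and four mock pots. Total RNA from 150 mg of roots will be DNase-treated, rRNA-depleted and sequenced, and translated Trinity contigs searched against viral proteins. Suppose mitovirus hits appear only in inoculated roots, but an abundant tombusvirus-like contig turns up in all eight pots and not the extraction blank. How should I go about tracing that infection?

I first ask what all eight pots share that the blank lacks. Water or handling could spread a tombusvirus, but the plants themselves offer a simpler source. The p19 silencing suppressor is a tombusvirus gene, and 35S drives its abundant transcription in roots. That messenger RNA survives DNase treatment and rRNA depletion, and will match viral proteins. It may even hit the p22 movement protein, because p19 is nested within that gene in another reading frame.

Could the mitovirus hits also be transcripts of integrated sequences? A plant copy should appear in the mocks too, and a fungal copy would be unlikely if the contigs are genome-length with intact polymerases, so I would keep them as inoculum-associated candidates.

I expect the tombusvirus-like contig is your transgene transcript, with no infection to trace. I would align it to the construct, looking for roughly 0.5 kb of p19 flanked by vector-derived leader or terminator sequence, then map the reads to a complete tombusvirus genome of about 4.8 kb. Coverage confined to the insert settles it, and wild-type roots should be negative. Filter construct reads from the survey. Only convincing replicase and coat protein coverage would justify testing seed, water and substrate.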